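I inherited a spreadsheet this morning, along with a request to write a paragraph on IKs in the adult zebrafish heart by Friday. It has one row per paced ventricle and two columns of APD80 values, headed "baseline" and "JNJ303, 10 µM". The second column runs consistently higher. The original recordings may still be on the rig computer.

Can these columns identify a current? I don't think so. Zebrafish Kv7.1/KCNE1 is nearly insensitive to this dose, which makes an off-target action my leading explanation. I need those recordings to get APD80 − APD25, because blocking IKs should stretch that final descent. I also need hearts given JNJ303 on top of E4031, since removing IKr should magnify an IKs effect. I doubt either will show anything, though a few hearts could hide a subtle change. If the spreadsheet is all I get, I'll write: "JNJ303 prolonged APD80, but this cannot be assigned to IKs."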